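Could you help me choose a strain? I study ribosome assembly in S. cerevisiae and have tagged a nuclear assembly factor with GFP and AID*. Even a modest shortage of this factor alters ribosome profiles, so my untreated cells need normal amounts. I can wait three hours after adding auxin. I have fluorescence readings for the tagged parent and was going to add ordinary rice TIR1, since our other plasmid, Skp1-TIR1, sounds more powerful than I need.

Use Skp1-TIR1 with a medium-strength promoter. Despite the assembly logic and its reputation from fission yeast, the fusion tends to be gentler in your species. Plain TIR1 clears nuclear targets in tens of minutes but can remove about a third beforehand. The fusion largely preserves the baseline and takes around two hours, which you can afford. Evidence beyond reporters is thin, so check your factor. Without auxin, calculate leak = 1 − F(receptor)/F(parent) from background-subtracted fluorescence. Then add 1 mM of the auxin NAA and confirm clearance within your three hours.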